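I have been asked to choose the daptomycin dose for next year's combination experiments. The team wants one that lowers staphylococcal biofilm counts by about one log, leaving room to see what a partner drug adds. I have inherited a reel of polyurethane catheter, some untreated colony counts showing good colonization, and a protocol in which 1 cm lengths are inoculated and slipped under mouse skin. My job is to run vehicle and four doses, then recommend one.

My recommendation will only be as good as the curve, so I need to think about what could flatten it. These little tubes have no flow, and host tissue and immune cells will stop them up. If that keeps daptomycin out, the sonicator will release bacteria that were barely exposed. I could choose far too high a dose, or find none that works. Good untreated counts tell me nothing about this.

I will slit every length in two before serum coating and inoculation. Each piece goes in with its trough facing down on the underlying tissue, vehicle animals included. Before closing, I will look for flipped or overlapping pieces.

I cannot predict how much this matters for daptomycin, because the evidence is limited and some drugs may enter whole tubes adequately. A small pilot of whole and slit pieces, each with drug and vehicle, should tell me.

Dosing starts once untreated counts on slit pieces plateau. I will average log10 CFU within each mouse, subtract each dose group's mean from the vehicle mean, and read the one-log dose from that curve. My report must say that it applies to exposed biofilm.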